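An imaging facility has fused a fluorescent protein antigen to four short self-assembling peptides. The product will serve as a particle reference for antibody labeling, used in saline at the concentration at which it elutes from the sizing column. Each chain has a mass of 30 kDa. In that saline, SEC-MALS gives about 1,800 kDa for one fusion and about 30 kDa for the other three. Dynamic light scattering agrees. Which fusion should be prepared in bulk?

The decisive detail is that the product must be a particle under the very conditions in which it was measured. The selection rule follows from how the signal arises.

Light scattering reports a weight-average mass. If a mass fraction f of chains, each of mass m, forms particles of n chains, then M = (1 − f)m + fnm. Rearranging gives M/m = 1 + f(n − 1). A ratio near one therefore means that almost no material is in large particles.

For reversible assembly, f depends on concentration and surroundings. A measurement in buffer consequently cannot establish what happens in tissue. This is one possible reason why an apparently monomeric fusion can be a good immunogen, and such fusions should stay eligible when antibody responses are the goal.

Here the surroundings do not change, and no immune response is sought. Apply the ordinary size requirement. Three fusions give 30/30 = 1 and are rejected. The fourth gives 1,800/30 = 60 chains per particle. Confirm that its mass is uniform across the peak, and scale it up.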